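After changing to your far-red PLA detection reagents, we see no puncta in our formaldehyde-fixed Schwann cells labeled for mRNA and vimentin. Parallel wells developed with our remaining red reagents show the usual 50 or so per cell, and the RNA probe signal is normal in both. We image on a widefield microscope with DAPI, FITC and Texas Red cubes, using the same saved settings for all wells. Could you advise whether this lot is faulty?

The lot is probably fine, and the likeliest problem is that none of your filter cubes can detect it. Far-red PLA reagents are excited at around 645 nm and emit at around 670 nm, so they need a Cy5 filter set. A Texas Red cube suits the red reagents but barely excites the far-red dye. Your red wells also show that the cells, antibodies and RNA probes are working.

You can check this without repeating the experiment:

1. Keep the existing samples in the dark, at 4°C or as your mounting medium recommends, and image them within the next few days.
2. Take them to a microscope with a Cy5 cube (approximately 620 to 650 nm excitation and 665 to 720 nm emission), or a confocal with a 633 or 640 nm laser.
3. Focus using DAPI or the RNA signal, then look with the camera, since far-red puncta are barely visible through the eyepieces. Set the exposure afresh, starting at around 200 to 1,000 ms on a widefield system, and take a short z-stack.
4. Compare with a negative control at the same settings, if you have one. Distinct puncta in roughly your usual numbers would confirm that the reagents work.

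For future experiments, either add a Cy5 cube or go back to the red reagents, which is simplest unless you need that channel for something else. Before buying a cube, check that your light source has useful output near 640 nm and that no infrared-blocking filter cuts off the emission. Avoid pooling red and far-red counts until you have compared them side by side, as detection sensitivity may differ.

If the wells are still blank on a system that shows another Cy5 or Alexa Fluor 647 sample clearly, repeat the red and far-red comparison using the same ligation mix and polymerase. Should only far-red fail, send us the lot number, storage history, filter specifications and both sets of images so we can investigate the lot.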